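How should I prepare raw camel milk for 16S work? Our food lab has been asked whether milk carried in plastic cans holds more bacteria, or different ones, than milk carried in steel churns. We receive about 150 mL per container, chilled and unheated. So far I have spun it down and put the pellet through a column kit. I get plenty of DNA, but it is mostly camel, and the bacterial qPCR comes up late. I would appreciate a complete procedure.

You need host depletion, and you should prepare for it by adding EDTA before the milk ever enters the centrifuge. Spinning plain milk compacts casein with the bacteria, which probably obstructs the later proteinase K digestion. It is tempting to give the pellet a short EDTA soak instead, but having enough chelator does not make the orders interchangeable. For cow's milk, early addition is worth close to two cycles. The signal ratio is (1 + E)^ΔCt, so with amplification efficiency E near 1, that is three- to fourfold.

Start by mixing 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into 45 mL milk. Spin for 20 minutes at 13,000 × g and 4 °C, which should give an unclotted pellet. Remove the cream and all but 1 mL of supernatant, resuspend, and pellet again at 16,000 × g for one minute, keeping the cells in 100 µL.

To remove camel DNA, add 880 µL quarter-strength Ringer's and 20 µL of 20 mg/mL proteinase K for 30 minutes at 55 °C. Spin at 5,000 × g for five minutes and remove the supernatant. Incubate with 10 U DNase I in 100 µL buffer containing magnesium for 20 minutes at 37 °C, followed by 10 minutes at 85 °C. Losing around nine-tenths of your total DNA is normal, and what counts is 16S signal over blanks.

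Next, digest with lysozyme plus mutanolysin, then proteinase K, for half an hour each. Follow with bead-beating and your column. For sequencing, run about 20 initial and 10 barcoding cycles, pooling weak replicates, because heavy cycling distorts abundances.

The evidence is slim even for cows, camel milk may behave differently, and EDTA's effect on community profiles is untested. Pool some spare milk and compare both orders in replicate, including template dilutions to spot inhibition. Then treat cans and churns identically.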